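An aortic clip is meant to reduce the blood supply to a pregnant rat's uterus by a controlled amount. The customary size nearly shuts off aortic flow initially, although tissue measurements days later suggest something gentler, probably owing to compensation.

Simulated digestion tests whether an oily formulation keeps its drug in the watery phase. With some formulations, the concentration collapses within minutes and rebounds, possibly because digestion products temporarily overwhelm the medium. Both methods can miss their most informative moment.

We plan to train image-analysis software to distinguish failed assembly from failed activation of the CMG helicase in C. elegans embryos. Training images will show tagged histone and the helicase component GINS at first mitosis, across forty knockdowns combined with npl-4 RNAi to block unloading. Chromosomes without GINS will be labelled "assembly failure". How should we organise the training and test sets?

These labels describe an initial state using a later one, and intervening changes can remove the defining difference.

| System | Early event | Late appearance |
|---|---|---|
| Rat | Flow nearly stops | Moderate deficit |
| Digestion | Aqueous drug plunges | Smaller drop |
| Embryo depleted of the activator SLD-2 | GINS is recruited | Little CMG remains |

The embryo's signal disappears instead of rebounding, perhaps because inactive CMG is less stable. The software would learn to call some activation defects assembly defects, and a test set labelled the same way would conceal the error.

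Rebuild both sets, because mitotic absence cannot separate these classes. Omit npl-4 RNAi and record the female pronucleus from the end of meiosis II, as pronuclear migration is too late. Require delayed decondensation for either label. Assign "assembly" when chromosomal GINS is absent despite normal licensing and nuclear GINS, and "activation" when it persists with CDC-45. Then hold out whole knockdowns for testing.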